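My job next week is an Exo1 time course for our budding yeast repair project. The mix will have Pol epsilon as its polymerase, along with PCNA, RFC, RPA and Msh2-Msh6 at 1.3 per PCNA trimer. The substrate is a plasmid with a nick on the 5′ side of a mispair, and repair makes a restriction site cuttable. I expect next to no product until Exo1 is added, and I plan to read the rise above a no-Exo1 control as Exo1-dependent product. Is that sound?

The thing to settle is whether the polymerase can restore the site without excision. Pol delta can, by displacing the nicked strand. In a Pol delta reaction, this much Msh2-Msh6 would nearly wipe out that background, and subtracting a core-only lane would understate Exo1's contribution. There I would check the core alone, with Msh2-Msh6, and with Msh2-Msh6 plus excess PCNA before choosing a baseline.

My only polymerase is Pol epsilon, which does not displace strands. There is no displacement product for Msh2-Msh6 to suppress, so the ratio of 1.3 does not change how I read an empty lane. Adding PCNA to recover a background would serve no purpose. I can use the ordinary procedure.

1. I will prepare one master mix containing the substrate and every protein except Exo1, then split it so that both arms begin with the same composition.

2. One arm will receive Exo1, starting at about 1 fmol per 10 µL. The other will receive the same volume of storage buffer.

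3. I will take matched samples from both arms at zero and at each later time, stop them promptly, and purify and digest the DNA together.

4. I will include a homoduplex plasmid carrying the intact site. This shows that the restriction enzyme works and marks where the product fragments should run.

5. For each lane I will divide the signal in the product fragments by the total DNA signal. I will then subtract the no-Exo1 value at the same time point, which accounts for any small amount of cuttable plasmid in the substrate preparation.

A flat control near zero is just what this mix should give. I will keep the protein concentrations as planned and report the rise above that control as Exo1-dependent product.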